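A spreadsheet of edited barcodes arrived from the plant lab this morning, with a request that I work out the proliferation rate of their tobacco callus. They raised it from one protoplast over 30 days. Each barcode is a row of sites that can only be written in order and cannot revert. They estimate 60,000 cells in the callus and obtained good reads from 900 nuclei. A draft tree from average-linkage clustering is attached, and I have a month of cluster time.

The decision that matters most is what to do with the draft tree. I should not lock its branching pattern and fit new dates with a mechanistic editing model, since growth can then come out more than twice too high. The explanation is unproven but sensible. A nucleus in the wrong clade leaves that clade with few shared initial edits, its ancestors get dated near day zero, and the pile of early splits reads as rapid proliferation.

First, then, I will set up SciPhy in BEAST 2 to search over relationships and division times at once. The origin stays at 30 days, editing rates vary by barcode, and inserts get unequal probabilities. I should budget about a fortnight, or randomly thin the nuclei at some cost in precision.

Second, I will make the sampling fraction a free parameter and run a parallel analysis with it set to 900/60,000, or 0.015. Imposing that figure can shift the growth estimate, possibly because nuclei are not recovered evenly. I won't read the fitted fraction as a literal recovery rate.

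Third, should the computing fall through, I will compute order-aware distances, build UPGMA, and scale all branches by 30 divided by the root height. A birth-death-sampling fit on those unchanged times gives a usable rate. However, its interval leaves out uncertainty in the tree, its dates may be too early, and it can fail if barcodes filled quickly or editing changed pace.

Fourth, I will quote net growth r, division rate minus death rate, with its credible interval. The data cannot separate division, death and sampling individually.

Finally, exp(30r) should approximate 60,000, and ln(2)/r should resemble the lab's callus doubling times. If I let growth vary to allow for protoplast recovery, I still need both the total and each phase's doubling time to make sense. Evidence for these biases is sparse, and their size or direction could differ in plants.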